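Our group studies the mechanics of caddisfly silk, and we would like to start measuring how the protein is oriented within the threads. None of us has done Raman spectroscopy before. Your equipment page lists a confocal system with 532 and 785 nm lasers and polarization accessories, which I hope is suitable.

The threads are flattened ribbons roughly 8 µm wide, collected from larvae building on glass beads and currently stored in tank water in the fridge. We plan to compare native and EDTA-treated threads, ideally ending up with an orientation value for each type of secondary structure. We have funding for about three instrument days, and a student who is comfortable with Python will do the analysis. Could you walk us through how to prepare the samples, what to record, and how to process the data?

That system should suit your threads. Expect a useful orientation measure for the β-sheets, but probably not for every structure, because turn and disordered bands overlap heavily.

1. Collect fresh threads if possible, since tank water supports microbes. Split material from at least five larvae between treatments.
2. Try 10 mM EDTA at pH 8 overnight, alongside buffer-only controls, and rinse well.
3. Mount ribbons flat and unstretched on quartz or calcium fluoride, since glass fluoresces at 785 nm. Keep them wet if your mechanical tests are wet.
4. Spend day one on settings. Start with 785 nm, 5 to 10 mW, a water immersion objective if available, and 60 to 120 seconds over 800 to 1800 cm⁻¹. Repeat one spot to check for damage. Try 532 nm at about 1 mW if signal is weak and fluorescence low.
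5. On the remaining days, alternate treatments, aiming for ten threads each and two spots per thread. Record ZZ, XX, ZX and XZ (incident and analyzed polarization, with Z along the thread), plus an isotropic liquid to correct polarization bias.
6. In Python, remove spikes, subtract a consistent baseline and water blank (water overlaps amide I), and fit all four spectra together in lmfit with shared positions and widths.

Report XX/ZZ for the sheet component near 1670 cm⁻¹, treating larvae as replicates. It rises with alignment, and converting it to order parameters requires Raman tensor assumptions.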